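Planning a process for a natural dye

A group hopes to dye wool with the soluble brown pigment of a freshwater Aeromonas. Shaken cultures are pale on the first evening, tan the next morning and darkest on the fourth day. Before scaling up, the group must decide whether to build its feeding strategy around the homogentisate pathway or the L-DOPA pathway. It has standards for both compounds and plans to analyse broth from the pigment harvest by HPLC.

The best time to harvest a pigment is a poor time to look for its precursor. Homogentisate probably oxidizes soon after release, while its products go on polymerizing and deepening the colour. It can therefore be nearly exhausted with days of darkening still ahead. A harvest sample might show only L-DOPA, which also occurs in unpigmented *Aeromonas*, and the process would then be designed around the wrong pathway.

The deciding sample should be taken when the broth first turns tan. Locate that moment by eye or by the absorbance of filtered supernatant at 400 nm, and sample around it at intervals of 12 hours or less. Expect that missing it by half a day may lose most of the peak.

Remove the cells, add 100 µL of glacial acetic acid per mL, centrifuge again and freeze. Look for homogentisate on a C18 column at 290 nm, confirming it by spiking with standard. Because the evidence for this timing comes largely from one high-yielding strain, repeat the series in the production medium before committing to a feed.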